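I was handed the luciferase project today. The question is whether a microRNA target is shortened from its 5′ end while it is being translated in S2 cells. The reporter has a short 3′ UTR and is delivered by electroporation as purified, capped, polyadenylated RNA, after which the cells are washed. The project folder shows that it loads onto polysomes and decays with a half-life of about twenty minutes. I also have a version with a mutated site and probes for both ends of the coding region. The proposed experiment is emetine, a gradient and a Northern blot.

A hasty result would call any short band a ribosome-bound decay intermediate, when it might be damaged input RNA or material that merely sediments alongside polysomes. I need controls for both.

Do I also need to enrich the fragments? When an unstable mRNA is made from a gene in the cell, new full-length copies keep arriving and dominate the blot. The remedy then is to stop transcription for about one half-life before freezing ribosomes. But this reporter enters as a single dose of RNA, and the cells have no template from which to make more. The population is already decaying without replacement. Actinomycin D would have no reporter synthesis to stop, so I will use emetine alone, as proposed.

1. I will check the input RNA on a denaturing gel and save some for the blot.
2. I will electroporate, wash, and allow the cells to recover and translate the RNA. The intact fraction falls roughly as 2^(−t/half-life), so I can expect about half to remain after twenty minutes of decay and should avoid waiting for hours.
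3. I will add emetine to 100 µg/mL and harvest ten minutes later.
4. I will lyse in hypotonic buffer with 0.2% Triton X-100, clear the extract and fractionate it on 15–40% sucrose, checking the trace for healthy polysomes.
5. I will hybridize the two probes separately. Shortened polysomal species that carry only the 3′ part, and are absent from the input, would fit 5′ to 3′ decay behind ribosomes.
6. In a parallel sample, I will replace emetine with harringtonine at 2 µg/mL for five minutes. Actively translated RNA should move to lighter fractions.
7. I will process the mutated reporter identically, expecting far fewer fragments if the microRNA is responsible.

The original plan stands, and I can book the centrifuge.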